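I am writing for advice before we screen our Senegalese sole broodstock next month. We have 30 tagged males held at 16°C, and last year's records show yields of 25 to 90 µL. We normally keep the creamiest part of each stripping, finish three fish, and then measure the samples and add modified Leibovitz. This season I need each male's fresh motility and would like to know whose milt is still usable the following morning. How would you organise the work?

The usual routine of collecting dry, picking the best-looking fraction and diluting afterwards assumes that you can obtain clean milt. In sole you almost never can. Even creamy drops are likely to carry urine, which appears to switch sperm on by changing osmolality and pH. A few minutes in that state costs motility and shelf life, so the first male of each trio could look poor simply because his sample waited longest. The fractions you discard also hold usable sperm.

I would have the milt meet extender as it leaves the fish.

1. Before netting a male, draw 100 µL of your Leibovitz into a 1 mL syringe, which is four times your lowest yield. Leave no air gap at the tip, and write down the reading.
2. Work the testes with gentle, repeated massage, then stroke along the ducts to the pore.
3. Take each bead of milt into the extender at once, with any urine, and mix gently. Save the earliest portion too. It may be the most motile, although the evidence for that is weak.
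4. Now measure, using a pipette and microtube for the smallest samples. The yield is the total less 100 µL.
5. Make the extender up to four times the yield. A 170 µL total contains 70 µL of milt and needs 180 µL more. If the preload was already excessive, log total divided by yield as the dilution factor.
6. Set the tube over ice, then transfer it to a 4°C fridge.
7. Promptly mix 1 µL with about 20 µL of seawater and read motility at 30 seconds, three times over. Reject samples for little or no movement, never for appearance.
8. Repeat the readings next morning. Many samples may have stopped altogether, so give the fraction still active and the motility within that group.

Motility will still drop within about six hours, so plan to use the milt early whenever you can.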